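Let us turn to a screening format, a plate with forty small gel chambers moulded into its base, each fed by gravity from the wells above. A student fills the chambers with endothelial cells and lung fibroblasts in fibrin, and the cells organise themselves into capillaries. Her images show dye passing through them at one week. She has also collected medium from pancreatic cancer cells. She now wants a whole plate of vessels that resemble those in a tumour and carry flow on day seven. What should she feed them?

She should begin with about one part tumour medium in three, and that proportion is the thing to write down.

Many of you would go half and half. But vessels given that much keep sprouting and swelling when they ought to settle, and flow through them becomes hit or miss. Go higher still and the tissue may come away from the walls. Putting the chambers in a plate does nothing to change that biology. And please don't choose the dose by staining flat cultures. Integrin αvβ3 goes on climbing at doses that ruin a network, so the brightest well points you the wrong way.

Here is her week. Beforehand, she leaves about a million tumour cells in 20 mL for five days and clears the debris. She gives the new gels complete endothelial medium for one day, then drops the added VEGF and FGF everywhere, controls included. At 48 hours she starts one volume of tumour medium to two of fresh, with the other supplements at 1.5 times strength in the fresh portion. Each day she resets a head of about 10 mm and reverses its direction, aiming for a few micrometres per second through the gel. Millilitre reservoirs need new medium every other day, but her little wells may need it daily. On day seven she runs 70 kDa dextran through, looking for twisting, bulging vessels, roughly half again as wide as controls, that fill from side to side.

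How firm is this? The limit is qualitative and rests on a single colorectal line, so she should try lower fractions too, beside medium incubated without cells. Withdrawal is the schedule on which this dose is known to work, yet some labs get open, unconditioned networks with the growth factors left in. She has chambers to spare, so she should run both schedules, with and without tumour medium, and keep whichever changes vessel shape while reliably passing dye.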